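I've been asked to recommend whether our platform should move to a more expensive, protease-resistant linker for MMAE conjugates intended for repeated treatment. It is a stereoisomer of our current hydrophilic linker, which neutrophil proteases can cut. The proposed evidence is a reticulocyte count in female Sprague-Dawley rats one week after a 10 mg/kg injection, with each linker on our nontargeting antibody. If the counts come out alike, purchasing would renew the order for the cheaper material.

These counts would come from marrow that has met the drug once and then had seven days to respond. At that point, both kinds of linker leave reticulocytes close to control. After four weekly doses, though, the sensitive one depletes marrow markedly while the resistant one does very little. So I could get a tie on day 8 and commit us to the more toxic linker for a product that will be given repeatedly.

What I need most is the longer schedule. I'll request three groups of six rats, receiving vehicle or one of the conjugates at 10 mg/kg intravenously on days 1, 8, 15 and 22. I want neutrophils and reticulocytes before the second dose and on days 23 and 29, with myeloid and erythroid cellularity graded in sternum and femur on that final day.

To credit any gap to cleavage, I also need matched loading, similar plasma binding and similar antibody exposure.

I'll ask purchasing to hold the order, and I'll write my recommendation from the late counts and marrow grades.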